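Dear Student,

An iron-uptake assay should tell you whether a compound feeds iron to bacteria. Yet the protein digest used to enrich the medium can deliver iron too, so the controls thrive and a useful compound looks worthless.

Likewise, aiming a methylating enzyme at reporter DNA in a leaf can do nothing, probably because the leaf has methylated it already. Each experiment offers something that its control has obtained another way. Now take your question:

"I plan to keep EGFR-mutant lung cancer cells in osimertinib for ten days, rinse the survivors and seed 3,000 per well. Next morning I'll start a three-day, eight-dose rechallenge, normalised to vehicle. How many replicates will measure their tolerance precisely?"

Your denominator comes from previously treated cells, and a control that is still affected leaves less room for a response. Your earlier dosing could act as the digest does, flattening the curve and exaggerating tolerance in every replicate alike.

After alectinib, ALK stays suppressed through a day in drug-free medium. For your drug, treat that as a suspicion. You can't simply swap media as the microbiologist can, and waiting erodes tolerance. So first blot phosphorylated and total EGFR on washout days 0, 1, 3, 7 and 15, and at readout, against parental and on-drug cells. Pilot the rechallenge both freshly washed and at earliest recovery, with time-zero counts, and choose your replicate number from that pilot's scatter.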